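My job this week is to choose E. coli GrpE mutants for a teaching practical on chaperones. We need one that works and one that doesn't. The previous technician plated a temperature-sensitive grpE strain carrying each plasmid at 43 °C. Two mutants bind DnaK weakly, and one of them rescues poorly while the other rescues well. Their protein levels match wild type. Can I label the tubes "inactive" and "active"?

Normally I would read function straight off the hot plates, but that assumes heat makes the host a null. If its GrpE lingers and still binds DnaK, it could crowd out a serviceable weak binder, whatever the expression levels. GrpE is also a dimer, so my good rescuer might depend on pairing with resident subunits. Both labels could be wrong, even at 43 °C.

I need each mutant to be the only GrpE present. I'll shuffle the same plasmids into a deletion strain maintained by a removable wild-type copy, then confirm its loss with a blot that distinguishes the products. Wild type, empty vector and ideally a partly defective normal binder will be my controls. I'll plate at 30 °C and 43 °C, comparing hosts at matched temperature.

Recovery specific to a weak binder would suggest competition, which I can test by adding back the temperature-sensitive protein. Failure only after removal would expose a hidden defect. Published experience is inconsistent, so the labels can wait until I have checked GrpE myself.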